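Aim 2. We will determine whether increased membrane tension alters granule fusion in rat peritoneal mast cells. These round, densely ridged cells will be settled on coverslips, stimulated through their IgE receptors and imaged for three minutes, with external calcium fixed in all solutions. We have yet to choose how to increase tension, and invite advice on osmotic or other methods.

Review. Most readers will fear that an osmotic treatment would dilute the calcium, but you hold that constant.

My concern is the attempt to tighten a corrugated surface. Corrugations can flatten under very little force, so considerable expansion may come almost free. If your cells' ridges behave this way, unchanged secretion would wrongly suggest that fusion ignores tension.

Swelling does not guarantee a tension rise. Neutrophil-like cells can reach nearly twice their volume in half-strength medium with no discernible change in tether force, probably by spending stored membrane. The literature is divided, and the possibility needs testing in mast cells.

Please add a pilot with graded dilutions, from half strength downwards. Measure volume and, separately, paired tether forces before and after each exchange, including an isotonic one. Use unstimulated cells, since fusion itself adds membrane. Adopt a dilution only if force stays above baseline for your three minutes and the cells remain intact.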